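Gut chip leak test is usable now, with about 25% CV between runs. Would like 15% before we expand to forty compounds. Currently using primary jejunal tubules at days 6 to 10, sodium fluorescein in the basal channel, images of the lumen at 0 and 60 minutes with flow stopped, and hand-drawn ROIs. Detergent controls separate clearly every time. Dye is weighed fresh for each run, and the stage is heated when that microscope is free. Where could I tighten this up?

My first bets are temperature and tubule age. Permeability and transport both depend on temperature, so a stage that is only sometimes heated builds in differences between runs. Keep the chips in the incubator for the hour, use prewarmed solutions and take them out only briefly to image. Then narrow days 6 to 10 to one day, or two adjacent days once baseline leak has plateaued. Plotting your existing control values against stage heating, age and microscope is the quickest way to see which matters most.

Next, stop weighing dye for each run, because small weighings are imprecise. Make one stock, say 10 mM, and freeze single-use aliquots protected from light. Fluorescein brightness is sensitive to pH, and bicarbonate medium drifts outside the incubator, so use a consistent buffer with 10 to 25 mM HEPES at pH 7.4.

Express leak as the rise in luminal signal divided by the basal signal in the same image, after background subtraction, which cancels most dye and illumination differences. Fix the exposure and focal height, avoid saturation, and time each chip from its own dye addition. Match reservoir levels too, since a pressure difference can push dye across even with flow stopped. Replace hand-drawn ROIs with a template aligned to the chip walls. You can test that and the normalisation on old images today.

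Then run the revised protocol four or five times with at least four vehicle tubules per run. Include a partial leak control, such as a titrated EGTA dose, because detergent separates even when the assay is drifting. Exclude tubules that are already leaky using a preset limit, and hold donor, passage range and matrix lot constant.

If you are still above 15%, try Lucifer yellow, which is less affected by pH. Differentiated jejunal cells may pump it into the lumen, probably through BCRP, mimicking leak. This varies between labs and may not apply to chips, so first check whether the BCRP inhibitor Ko143 lowers your baseline. If so, use 4 kDa dextran, though it can miss small defects. You could also proceed with compounds normalised to each run's vehicle, provided the partial leak control gives a reproducible fold change.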